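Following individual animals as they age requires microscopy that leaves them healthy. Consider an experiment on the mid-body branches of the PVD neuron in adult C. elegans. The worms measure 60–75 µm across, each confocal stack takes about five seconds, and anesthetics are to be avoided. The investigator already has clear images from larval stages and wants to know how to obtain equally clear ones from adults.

Most people begin with 30% Pluronic F127 alone, since it holds larvae. Adults, however, crawl through it at about 120 µm per five seconds. The usual next attempt, light pressure over 40 µm spacers, leaves roughly a fifth of that movement, still far more than a dendrite's width. Reducing it to 1–2 µm takes substantial friction, obtained by flattening the body to half its thickness or somewhat less.

Prepare 30% w/v F127 in cold water with uniform 30 µm polystyrene beads, confirming that 1 − (bead diameter / worm diameter) is about 0.5–0.6. Pick about ten adults into 10 µL of buffer on a slide. Ring the drop with cold suspension, coat a coverslip, and press it evenly onto a single layer of beads within two minutes. Allow it to set at room temperature. After imaging, lift the glass and dissolve the gel in buffer.

Animals recover well from sessions of up to ten minutes, although subtle effects on neuronal function are untested. The nose remains too mobile to image. Because success differs among laboratories, confirm stillness with a brief time-lapse and compare recovered worms with unmounted controls.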